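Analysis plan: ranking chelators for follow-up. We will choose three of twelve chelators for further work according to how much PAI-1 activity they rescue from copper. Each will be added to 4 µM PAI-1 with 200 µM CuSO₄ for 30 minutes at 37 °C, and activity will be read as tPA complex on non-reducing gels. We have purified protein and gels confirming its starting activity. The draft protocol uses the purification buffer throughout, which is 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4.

Copper sensitivity in PAI-1 depends strongly on ammonium sulfate: halving activity in 30 minutes takes roughly 150 µM copper at 100 mM salt, and over 1000 µM at 250 mM. The draft would therefore leave little damage to rescue, making the ranking unreliable.

We will hold protein cold in high salt, then lower ammonium sulfate to 100 mM just before exposure, counting any supplied with the chelators. Because these estimates are provisional, a copper titration will first confirm substantial loss. We will then rank by rescue = (chelator plus copper − copper alone)/(incubated copper-free control − copper alone), using background-subtracted intensities.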